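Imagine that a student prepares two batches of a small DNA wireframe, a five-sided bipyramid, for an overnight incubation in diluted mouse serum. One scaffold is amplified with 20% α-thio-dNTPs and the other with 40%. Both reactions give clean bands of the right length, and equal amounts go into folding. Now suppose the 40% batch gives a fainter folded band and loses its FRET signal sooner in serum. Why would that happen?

The polymerase tolerates more substitution than the particle does. In these small wireframes, a scaffold made with 35% or more analogue can fold less efficiently and survive serum less well than one made with 20%. Even a 50% mixture gives scaffold, so those clean bands promised nothing about folding.

How much of the reason do we know? Phosphorothioate linkages slow many nucleases, and they can also weaken duplexes. Misfolding is a likely explanation for the shorter life. But correctly folded, weaker particles might instead be coming apart in low magnesium, and a serum curve alone cannot separate those possibilities.

Our student should therefore add an unmodified control, compare folding by gel and, if available, atomic force microscopy, and incubate replicates in both serum and matched nuclease-free buffer. Doubling the usual tenfold staple excess is an unpromising rescue, since it makes no visible difference at 20% or 35%.

Replacing 20% of each dNTP can roughly double the intact fraction at ten hours compared with unmodified scaffold, although another design may favour another level. The student should set the 40% batch aside and continue with 20%.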